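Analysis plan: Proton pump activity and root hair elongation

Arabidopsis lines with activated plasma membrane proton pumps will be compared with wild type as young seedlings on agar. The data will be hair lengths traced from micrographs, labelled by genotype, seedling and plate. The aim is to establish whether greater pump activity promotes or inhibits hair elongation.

The essential design choice is to grow every genotype at two buffer strengths. Standard 0.5 g/L MES, about 2.5 mM, cannot stop activated roots from acidifying their surroundings. Because external acidity shortens hairs, a line can rank below wild type on standard plates and above it on stronger buffer. Extra replication cannot correct this.

1. For each litre of strong medium, we will dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES (or 2.13 g monohydrate), counting any MES in the salts toward this 10 mM total. We will adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave.
2. Companion plates will contain 0.5 g/L MES. We will match potassium, since stronger buffer takes more KOH and activated lines are sensitive to high potassium.
3. Wild type will also grow on a series from pH 5.7 to 5.0 to show what acidity alone does.
4. All plates will be imaged at three days, with several hundred hairs measured per group and plates serving as replicates.
5. Where feasible, about ten hairs per genotype will be followed until they stop, allowing eight to ten hours, because fast hairs that stop early can finish short.
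6. We will calculate D = mutant mean − wild-type mean for each medium and test the interaction, D(strong) − D(standard). A deficit that disappears or reverses will point to medium acidification.
7. Spare seedlings will go onto 0.006% bromocresol purple at pH 6.5, which yellows near pH 5.2, to confirm acid release. If roots still acidify the strong medium, we will try more MES while checking wild-type growth.

Evidence for the reversal is limited to one pump, and 10 mM is not an established optimum. Longer hairs will not prove wall loosening, since acidity may act directly or through nutrient uptake. Conclusions will not extend to primary or lateral roots. Assays of acidification itself will remain weakly buffered.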